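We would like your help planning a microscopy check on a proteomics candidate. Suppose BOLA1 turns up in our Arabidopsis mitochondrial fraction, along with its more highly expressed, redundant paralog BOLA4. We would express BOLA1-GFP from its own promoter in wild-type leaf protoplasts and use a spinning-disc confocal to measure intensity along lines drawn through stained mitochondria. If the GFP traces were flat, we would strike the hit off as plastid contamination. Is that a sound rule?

No, because this fusion is undetectable in wild-type protoplast mitochondria even when plastids saturate, yet labels them once BOLA4 is knocked out or a strong promoter drives it. Take your traces with the native-promoter fusion in knockout and wild type at identical settings, then with a UBIQUITIN10 fusion in wild type.

The leading explanation is that ordinary mitochondria contain too little BOLA1 to image, with redirection in the knockout and spillover from overexpression as less likely alternatives. Keep the candidate, report each signal with its condition, and check highly purified wild-type mitochondria before calling the location normal.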